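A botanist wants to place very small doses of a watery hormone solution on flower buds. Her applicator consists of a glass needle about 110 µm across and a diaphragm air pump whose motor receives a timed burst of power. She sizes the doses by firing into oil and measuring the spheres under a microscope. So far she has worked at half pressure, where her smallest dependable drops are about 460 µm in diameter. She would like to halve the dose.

**1. What does she deliver now, and which settings should she try next?**

Using V = πd³/6, she delivers about 51 nL. Half of that corresponds to a diameter near 365 µm. She should switch to maximum pressure and a 10 ms burst, then trim 1–2 ms at a time, measuring several drops at each step. The last duration before misfires or sharply greater scatter is her working setting.

**2. Why would reducing the pressure further be unlikely to help?**

Liquid stays in the needle until pressure passes the capillary threshold, which is twice the interfacial tension divided by the meniscus radius. The motor has to spin up first. The likely explanation is that a feeble drive reaches the threshold erratically and needs a long burst, which releases more liquid. A hard drive gets there promptly enough for brief bursts to work.

**3. Should she add a restrictor if Poiseuille's law predicts an excessive dose?**

She should try the bare needle first, since it probably never experiences the steady pressure that the calculation assumes. About 25 nL is plausible, but support for that figure is limited, so she must confirm it with fresh drops.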